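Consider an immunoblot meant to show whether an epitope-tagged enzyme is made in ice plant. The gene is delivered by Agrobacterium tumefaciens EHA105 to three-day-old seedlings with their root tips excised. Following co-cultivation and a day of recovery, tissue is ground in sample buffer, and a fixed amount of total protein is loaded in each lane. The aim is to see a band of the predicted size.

Start from what a lane contains. If organ i supplies a fraction f(i) of the loaded protein and holds e(i) units of enzyme per unit of protein, then the signal is proportional to:

S = f(cotyledon) × e(cotyledon) + f(hypocotyl) × e(hypocotyl) + f(root) × e(root).

The fractions sum to one, so S is greatest when all the protein comes from the organ with the highest e. It is natural to assume that this is the cut root. However, EHA105 gives expression in these seedlings chiefly in cotyledons, less often in hypocotyls and undetectably in roots by GUS staining. Excision raises the number of transformed seedlings without making roots stain.

Taking e(root) as near zero, a root lane may be blank even with a good construct. A whole-seedling lane retains roughly f(cotyledon) of the attainable signal. It follows that you should detach, blot and immediately freeze cotyledons alone, using n = required tissue mass / mass per pair.

These relative values are inferred from limited staining evidence. Check them by staining whole seedlings infected in parallel with intron-containing GUS.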